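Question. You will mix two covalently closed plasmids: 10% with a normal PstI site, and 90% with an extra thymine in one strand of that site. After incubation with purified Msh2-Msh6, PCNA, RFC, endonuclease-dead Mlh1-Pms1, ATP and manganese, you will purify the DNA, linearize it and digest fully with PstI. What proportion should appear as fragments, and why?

Model answer. Manganese might relax PstI's specificity, but purification removes it before digestion.

A subtler issue is that length alone identifies the product, so any other molecule breaking at that position would swell the count. In repair reactions this happens when PstI nicks the insertion-free strand and Mlh1-Pms1 has nicked the other nearby. Those reactions need a blank lacking only polymerase, with Msh2-Msh6(F337A) to test mispair dependence, since omitting Msh2-Msh6 can increase strand displacement by polymerase δ.

False fragments, however, require a break in each strand. These circles start closed, and this Mlh1-Pms1 cannot cut. PstI will nick the heteroduplex, but the intact thymine-bearing strand holds it at full length.

Read the gel in the ordinary way, as 100 × fragments / (fragments + full-length linear DNA), and expect about 10%.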